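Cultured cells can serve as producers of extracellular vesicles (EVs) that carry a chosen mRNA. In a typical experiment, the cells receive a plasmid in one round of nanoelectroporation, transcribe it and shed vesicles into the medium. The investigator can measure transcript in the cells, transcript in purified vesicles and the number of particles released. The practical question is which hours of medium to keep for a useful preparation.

It seems natural to allow most of a day for packaging and export. However, EV mRNA can peak as early as cellular mRNA, at roughly 8 hours, and then decline rapidly. Particle release peaks later, near 12 hours, and remains raised until about 20, while cellular mRNA stays high beyond a day. Discarding early medium therefore loses well-loaded vesicles, and collecting for too long dilutes them.

The window is found by measuring cargo and particles separately.

1. Beginning at poration, collect and replace the medium every 4 hours until 32 hours. Include untreated and buffer-porated cells, since the pulse alone stimulates release.
2. Purify small EVs by size exclusion, extract their RNA and treat it with DNase.
3. Determine each interval's particle number, N, and transcript copies, M, using a synthetic mRNA standard curve. The ratio M/N is the loading.
4. For every possible endpoint, calculate cumulative yield, ΣM, and pooled loading, ΣM/ΣN. End collection when later intervals supply many particles but few copies.
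5. Test any early peak with reactions lacking reverse transcriptase before attributing it to leftover plasmid. Verify that the final pool contains full-length mRNA and yields protein in recipient cells.

A provisional window of 0–16 hours spans both peaks. Where loading matters more than total yield, an endpoint of 8–12 hours is worth testing.

Loading appears to accompany the cell's response to poration, in which mTORC1 is suppressed and autophagy activated. Recovery may explain the decline, although this is unproven; following phospho-S6 and LC3-II over the same hours would help test it. The timings themselves rest on narrow evidence, and 4-hour sampling could hide a short export lag. They should be remeasured for new cells, cargoes or pulse settings, and should not be assumed for stable expression or chemical transfection.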